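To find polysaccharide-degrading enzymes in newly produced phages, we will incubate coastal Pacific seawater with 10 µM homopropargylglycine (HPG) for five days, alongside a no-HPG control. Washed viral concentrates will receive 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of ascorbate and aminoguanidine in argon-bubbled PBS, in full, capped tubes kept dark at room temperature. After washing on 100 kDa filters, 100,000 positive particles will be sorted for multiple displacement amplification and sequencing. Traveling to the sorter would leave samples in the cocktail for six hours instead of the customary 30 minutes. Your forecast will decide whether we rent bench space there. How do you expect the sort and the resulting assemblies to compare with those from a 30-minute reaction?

Six hours is twelve times the customary exposure, but neither labeling nor damage has to scale with the clock. Each depends on what limits its reaction.

The dye is at only 0.1 µM. Even with a copper-chelating azide, thirty minutes probably leaves many accessible HPG residues unreacted, and washing should have removed competing free HPG. Extra time should therefore brighten the new phages until their sites fill. Nonspecific staining could also rise, but the dye is dilute and water-soluble, and it passes through the filters.

The more serious threat is DNA cleavage. Copper and ascorbate generate peroxide and radicals, and capsids cannot be trusted to exclude small reagents. A particle could sort brightly yet contain a genome too broken for good displacement amplification. In an aerated tube, with 25 mM ascorbate continually recycling the copper, I would expect six hours to shorten the assemblies considerably.

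However, that chemistry needs oxygen, and these tubes are argon-bubbled, full and capped. The small residue of oxygen should be consumed early, so much of the resulting damage would also occur in a thirty-minute reaction. Further damage then depends on leakage, while the click reaction continues without oxygen. The fivefold excess of THPTA provides additional protection, and ascorbate should remain plentiful enough to keep the catalyst active.

Protein crosslinking by ascorbate oxidation products is limited by the same oxygen shortage and by aminoguanidine. Darkness prevents bleaching, and most phages should tolerate six hours at room temperature. Amplification from only picograms of DNA will give uneven coverage and favor small circular genomes at either duration.

I expect the six-hour samples to sort at least as well, probably with brighter positives and more weakly labeled particles crossing the gate, and to give broadly comparable assemblies and enzyme gene recovery. I would not rent the bench. I would transport the reactions in gas-tight vials, since ordinary plastic admits some oxygen, and set the gate using the no-HPG control held for the same six hours. I am fairly confident about the sort and moderately confident about the assemblies, which depend more on keeping air out.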